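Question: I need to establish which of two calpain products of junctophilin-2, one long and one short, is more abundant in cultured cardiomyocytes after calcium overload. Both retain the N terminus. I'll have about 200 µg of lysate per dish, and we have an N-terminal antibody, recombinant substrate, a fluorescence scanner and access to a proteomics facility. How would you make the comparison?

Best answer: Asking which of two species is commoner is harder than asking whether one has increased. Each signal is abundance multiplied by detectability, and with two species the second term needn't cancel. The rarer one can give the stronger reading.

It's tempting to assume that your products are equally detectable because they have the same end. However, an N-terminal antibody can respond better to short junctophilin-2 fragments than to long ones, so a plain blot might wrongly name the short one as the main product. This is a qualitative observation without an explanation, and you can't calculate the effect from length.

You can use a Western, provided that you first measure each fragment's response against something other than an antibody. Titrate calpain on your recombinant substrate until both products accumulate, and have the facility establish their boundaries. Run equal loads for Coomassie and blotting, at dilutions where both are linear. For each product, calculate n = C/M from stain intensity C and sequence-calculated mass M, then r = W/n from blot intensity W. Add some digest to already denatured lysate to check that the factors carry over.

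Finally, divide each cellular band's intensity by its r and compare the results. Dye binding makes the factors approximate, so treat a narrow difference as unresolved.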